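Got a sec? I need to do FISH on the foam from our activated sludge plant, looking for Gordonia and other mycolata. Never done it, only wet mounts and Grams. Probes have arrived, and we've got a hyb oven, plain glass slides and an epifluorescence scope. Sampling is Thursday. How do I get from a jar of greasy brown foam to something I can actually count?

Fix the foam on Thursday, permeabilise it on coated slides, then hybridise. The main hurdle is getting probes through the waxy mycolata wall. Beforehand, coat your slides with poly-L-lysine or gelatin, since foam washes off plain glass, and get lysozyme, formamide, DAPI and antifade.

Mix fresh foam with a little PBS, add an equal volume of absolute ethanol and store at minus 20°C. Ethanol generally suits mycolata better than paraformaldehyde. Fix some mixed liquor too, for comparison. Vortex with glass beads, spot 5 to 10 µL at a few dilutions, dry at 46°C, and dehydrate in 50, 80 and 96% ethanol for three minutes each.

Apply lysozyme at 10 mg/mL at 37°C, trying 10, 30 and 60 minutes on the first run, then rinse and dehydrate again. Choose the time giving bright, intact filaments. If they stay dark, try mutanolysin or mild acid pretreatment.

Cover each spot with 10 µL of buffer containing 0.9 M NaCl, 20 mM Tris-HCl, 0.01% SDS, your probe's published formamide percentage and 5 ng/µL probe. Handle formamide in a fume hood. Hybridise for three hours at 46°C in the dark, inside a 50 mL tube with buffer-soaked tissue. Wash for 15 minutes at 48°C in prewarmed buffer with salt matched to the formamide, dip in ice-cold water, dry, counterstain with DAPI and mount.

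Include EUB338 mix as a positive control, NON338 for nonspecific binding and a no-probe spot for autofluorescence. Your Gram stain is a useful check too: plenty of branching filaments that stay dark with EUB338 suggest poor permeabilisation.

Tangled filaments are hard to count individually, so photograph at least 20 random fields at fixed exposures and measure target area as a percentage of EUB338 area in ImageJ. For routine trends, a 0 to 6 abundance score is quicker. Fixed foam keeps for months, so you can treat the first run as practice.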